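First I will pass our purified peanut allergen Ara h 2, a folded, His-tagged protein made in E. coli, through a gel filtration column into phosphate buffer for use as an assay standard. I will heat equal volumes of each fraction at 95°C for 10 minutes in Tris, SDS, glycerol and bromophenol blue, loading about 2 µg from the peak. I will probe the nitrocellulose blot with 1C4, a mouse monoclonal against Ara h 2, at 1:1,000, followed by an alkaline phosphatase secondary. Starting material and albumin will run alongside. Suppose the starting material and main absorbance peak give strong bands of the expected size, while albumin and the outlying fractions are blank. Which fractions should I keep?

Heating in SDS prepares the protein for electrophoresis, but can also destroy an epitope that depends on folding. Ara h 2 has a compact helical core held by four disulfide bonds, and reducing them can abolish recognition by conformation-sensitive antibodies. This sample buffer contains no DTT or mercaptoethanol, so the bonds should persist and allow the core to recover as SDS is removed during transfer. Strong bands from both the starting material and the peak confirm that the 1C4 epitope survives. Blank fractions treated identically are therefore unlikely to conceal much of the same protein.

Phosphate buffer inhibits alkaline phosphatase, which could matter if it were present during development. Here the phosphate from the column is left behind during electrophoresis, transfer and washing, well before the enzyme meets its substrate. The strong signals again show that detection works.

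A load of 2 µg is generous for a blot and may saturate the signal or encourage weak nonspecific binding. Saturation would obscure differences between rich fractions, but the blot only needs to establish identity, while absorbance locates the bulk of the protein. Blank albumin argues against general stickiness, and a band of the expected size that follows the main peak of an already purified preparation is very unlikely to be a contaminant.

SDS also separates noncovalent aggregates, so an aggregated species could run at monomer size on the gel. Gel filtration has already sorted the material by its size in solution, however, and aggregates would elute ahead of the monomer. The outlying fractions contain no detectable Ara h 2, and disulfide-linked oligomers would have remained as larger bands under these nonreducing conditions. Nothing described points to either problem.

Keep and pool the fractions across the main absorbance peak that give the strong band of the expected size, and leave out the blank outlying fractions. The agreement between absorbance, apparent size and antibody recognition makes it very likely that this pool contains the Ara h 2 wanted for the standard.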